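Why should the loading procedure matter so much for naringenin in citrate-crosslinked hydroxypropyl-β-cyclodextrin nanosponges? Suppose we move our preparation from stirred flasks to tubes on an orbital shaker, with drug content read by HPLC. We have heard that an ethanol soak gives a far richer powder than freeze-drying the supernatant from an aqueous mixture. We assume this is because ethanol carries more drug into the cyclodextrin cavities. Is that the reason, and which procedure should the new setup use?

**What happens.** Soaking in ethanol and filtering gives about ten times the naringenin loading of the aqueous supernatant procedure. For the citrate network, expect drug amounting to roughly 5% of the carrier's mass from ethanol.

**Why it happens.** The cause is unsettled. Ethanol dissolves the drug completely, which may let it enter the network. Much of the gap could instead come from what is collected. A filter retains the bulk polymer, along with drug solution that later dries on it, while a supernatant contains only what remains suspended. Your HPLC result will include surface drug, so a high value cannot show that the cavities are filled.

**What to do.** The ethanol powder is richer under either explanation, so you can adopt the procedure without resolving the cause. Charge each tube with 5 mg of carrier and 10 mg of naringenin per millilitre of absolute ethanol. Cap the tubes and keep the solid well mixed for 48 hours in darkness. Filter, dry the retained polymer for 72 hours at 25 °C, and extract that solid for HPLC.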